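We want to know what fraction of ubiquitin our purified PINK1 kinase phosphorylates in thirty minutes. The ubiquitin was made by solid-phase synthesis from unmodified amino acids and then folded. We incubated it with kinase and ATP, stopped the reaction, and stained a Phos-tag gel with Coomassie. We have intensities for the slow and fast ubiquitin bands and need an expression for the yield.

Each molecule in the slow band either entered the tube phosphorylated or gained phosphate there. Therefore slow/(slow + fast) equals the starting fraction plus the net reaction yield.

The starting fraction needs measuring when a substrate comes from E. coli, because the host can phosphorylate it. This ubiquitin was assembled chemically from unmodified residues, so that term is zero, leaving:

Yield = slow/(slow + fast).

Subtract the local gel background from each intensity, apply the formula, and credit the whole shifted fraction to the PINK1 reaction.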